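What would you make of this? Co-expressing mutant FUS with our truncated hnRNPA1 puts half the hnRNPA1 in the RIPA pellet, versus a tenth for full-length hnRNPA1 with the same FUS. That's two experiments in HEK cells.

My first guess is that the truncation makes hnRNPA1 less soluble by itself. A fivefold difference seen twice is worth pursuing, but it doesn't yet show that FUS is responsible. If you removed the C-terminal M9 region, the protein will accumulate in the cytoplasm, while losing an RRM weakens the RNA binding that helps keep it soluble.

The more interesting possibility is that mutant FUS recruits the truncated protein into cytoplasmic assemblies, particularly if its low-complexity domain remains. A third is that the truncation simply expresses more strongly, which you can correct by lowering its DNA.

One experiment separates these. Express each hnRNPA1 with empty vector, wild-type FUS or mutant FUS, keeping total DNA constant, and harvest at 24 hours. Blot equal cell equivalents of input, supernatant and urea/SDS-dissolved pellet for both proteins and GAPDH, in three independent repeats. Use a tag or an epitope both forms retain. Treat all lysates identically with Benzonase and magnesium before spinning, since both proteins can pellet with RNA and chromatin.

If half still pellets without added FUS, it's a property of the truncation. If the shift needs mutant FUS, check by immunofluorescence whether they share puncta, including G3BP1 to identify stress granules. Shared G3BP1-negative inclusions would favor co-aggregation, whereas separate deposits would suggest an indirect effect, such as competition for chaperones or nuclear import.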